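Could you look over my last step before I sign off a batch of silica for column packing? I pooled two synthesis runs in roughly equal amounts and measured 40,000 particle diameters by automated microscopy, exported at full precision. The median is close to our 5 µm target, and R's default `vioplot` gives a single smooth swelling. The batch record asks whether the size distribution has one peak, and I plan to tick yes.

Leave the box blank for now. If your runs differ by around two and a half within-run standard deviations, there can be two real peaks that `vioplot` smooths into one, even with this many particles.

1. Apply Hartigan's dip test to the diameters with `diptest::dip.test(d)`.
2. Redraw them using `DataVisualizations::MDplot(d)` and ggplot2's `geom_violin`, looking for a waist in both.
3. If p is small and the waist appears, record evidence of multiple peaks, whatever the original figure showed. If neither happens, record "no evidence of multimodality" along with the functions used.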